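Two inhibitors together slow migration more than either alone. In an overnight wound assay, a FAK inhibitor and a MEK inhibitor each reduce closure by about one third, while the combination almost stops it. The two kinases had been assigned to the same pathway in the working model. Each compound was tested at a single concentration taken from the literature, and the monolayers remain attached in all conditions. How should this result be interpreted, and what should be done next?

The result suggests that FAK and MEK make at least partly separate contributions to closure, but it does not rule out a shared pathway. Independent effects would leave about 44% of control closure (two thirds of two thirds), so near arrest exceeds that expectation. However, two partial blocks of one pathway can do the same, and single doses cannot establish synergy.

First, check that each drug fully inhibits its target. Titrate each and blot FAK pY397 and phospho-ERK at one hour and at the assay endpoint, including the combination. If FAK inhibition lowers phospho-ERK and complete MEK inhibition alone matches the combination, the linear model survives. If each drug's effect plateaus despite full target inhibition and the other still adds to it, parallel or branching inputs are likelier. A rise in either phosphoprotein under the other drug points to compensation, which the combination would block. FAK inhibition can raise phospho-ERK within an hour and keep it high overnight even as closure slows, and MEK inhibition can raise pY397. In other cells FAK inhibition lowers phospho-ERK or leaves it unchanged, so check the direction against matched vehicle at both times.

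Next, exclude toxicity and reduced proliferation, since attached cells can still be dying or arrested. Run a live/dead stain and EdU labelling in all four conditions, and track edge cells over the first six to eight hours, when division contributes little. Recovery after washout would also argue against toxicity.

If the effect holds, run a roughly five by five dose matrix in three independent experiments, score it against Loewe additivity, and confirm with unrelated inhibitors or FAK knockdown before redrawing the model.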